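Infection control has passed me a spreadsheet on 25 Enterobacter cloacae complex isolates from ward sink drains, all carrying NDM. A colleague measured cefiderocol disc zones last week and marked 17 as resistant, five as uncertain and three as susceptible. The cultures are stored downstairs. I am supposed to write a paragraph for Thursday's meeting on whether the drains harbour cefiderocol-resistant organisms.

I need iron-depleted broth microdilution on all 22 flagged isolates, above all the 17 marked resistant. In NDM-producing Enterobacterales, even zones below the uncertain range often belong to susceptible organisms, probably in part because agar iron affects drug uptake. Retesting only the five would miss that. I will count an isolate as resistant only if its minimum inhibitory concentration exceeds the current breakpoint, 2 mg/L, and divide by 25. Evidence for drain Enterobacter is thin, so I will compare both sets of results. Until then, my paragraph says "pending".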